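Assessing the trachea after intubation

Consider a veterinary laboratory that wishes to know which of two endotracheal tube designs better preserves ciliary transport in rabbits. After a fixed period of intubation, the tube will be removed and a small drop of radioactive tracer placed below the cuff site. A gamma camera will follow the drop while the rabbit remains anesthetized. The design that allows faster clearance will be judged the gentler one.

First compare healthy and deciliated tracheas in both breathing and freshly euthanized rabbits. Breathing can clear liquid despite failed cilia in some species, with results varying among laboratories, so a damaging tube might appear gentle. For postmortem measurements, deposit tracer immediately after death and image at once at 37°C.

If deciliated rabbits barely clear alive, retain live imaging. If they clear only while breathing, and healthy transport largely survives death, test both designs after euthanasia instead of subtracting a fixed background. Choose the tube whose early clearance slope is closer to that of matched healthy controls.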